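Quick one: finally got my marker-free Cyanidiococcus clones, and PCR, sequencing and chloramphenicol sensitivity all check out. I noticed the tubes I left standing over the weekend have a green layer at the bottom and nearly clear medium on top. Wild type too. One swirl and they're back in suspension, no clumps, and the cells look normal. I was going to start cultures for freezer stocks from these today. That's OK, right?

Yes, go ahead. Cyanidiococcus cells don't swim, so they settle in a standing tube. Yours resuspend easily, look normal and behave like wild type, which is just what healthy cultures do.

1. Swirl each tube and inoculate fresh medium without chloramphenicol, since the clones are now sensitive. Grow them under your usual conditions to mid or late log phase.

2. Use your lab's freezing method if you have one. Otherwise, a reasonable starting point is to pellet the cells gently, resuspend them about tenfold concentrated in medium with 5 to 10% DMSO, and cool at about 1 °C per minute to −80 °C. Liquid nitrogen is better for long-term storage.

3. Freeze several vials per clone, and keep the live cultures going until a test vial has regrown. Thaw it quickly, dilute out the DMSO and give it dim light for the first couple of days.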